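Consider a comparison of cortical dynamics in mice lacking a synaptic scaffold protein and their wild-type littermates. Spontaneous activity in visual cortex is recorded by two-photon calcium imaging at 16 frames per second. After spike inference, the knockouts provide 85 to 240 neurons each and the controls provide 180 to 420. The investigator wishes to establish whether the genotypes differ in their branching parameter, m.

Measure how m varies with neuron count before comparing genotypes. In each mouse, sum random subsets of increasing size, compute the lag-k regression slopes, and fit r_k = b·m^k. Working blind, adopt one count at which the estimates stabilise, exclude and report mice below it, and average repeated draws for the others. A count of 125 is only a model-based starting point.

Retaining every neuron is unsafe because this estimator can lose its tolerance of subsampling when fixed cells are integrated over slow frames. Smaller samples give lower values, which here would mimic a knockout phenotype.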